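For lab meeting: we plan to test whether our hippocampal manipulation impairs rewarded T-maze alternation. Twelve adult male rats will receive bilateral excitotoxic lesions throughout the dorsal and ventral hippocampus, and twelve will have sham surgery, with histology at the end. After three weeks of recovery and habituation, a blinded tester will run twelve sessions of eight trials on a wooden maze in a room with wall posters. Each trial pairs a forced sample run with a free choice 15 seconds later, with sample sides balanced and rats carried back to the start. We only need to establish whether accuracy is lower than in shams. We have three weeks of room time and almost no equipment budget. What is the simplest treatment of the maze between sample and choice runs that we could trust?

Our main worry with leaving the maze alone is scent. A rat could avoid the arm it has just marked, and if lesioned rats did that well, it could hide a memory deficit. But we are lesioning both dorsal and ventral hippocampus, which should impair rewarded alternation severely. Scent would have to rescue performance almost to sham levels to change our answer, and that is unlikely, especially once repeated runs have marked both arms.

Could scent create a difference instead? Shams might use it better than lesioned rats, but their accuracy would still really be higher. That would matter if we were claiming a specifically spatial deficit, whereas we are only asking whether accuracy falls. Balanced sample sides stop a fixed side preference from earning better than chance, blinding limits tester cues, and histology will tell us whether spared tissue explains any good performers.

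Would wiping buy us anything? Wood absorbs odors, and we cannot clean and dry it in 15 seconds. We would risk adding a distracting smell and making the delay uneven, without being sure the trail was gone. Swapping arms or liners would control scent better, but would cost money and handling time to settle a question about strategy that we aren't asking.

So we should do nothing to the maze between sample and choice beyond removing the arm block and picking up any droppings or blotting urine, in the same way for both groups. We can expect shams to alternate well and lesioned rats to fall much closer to chance, and we can be quite confident of seeing that difference with twelve per group.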